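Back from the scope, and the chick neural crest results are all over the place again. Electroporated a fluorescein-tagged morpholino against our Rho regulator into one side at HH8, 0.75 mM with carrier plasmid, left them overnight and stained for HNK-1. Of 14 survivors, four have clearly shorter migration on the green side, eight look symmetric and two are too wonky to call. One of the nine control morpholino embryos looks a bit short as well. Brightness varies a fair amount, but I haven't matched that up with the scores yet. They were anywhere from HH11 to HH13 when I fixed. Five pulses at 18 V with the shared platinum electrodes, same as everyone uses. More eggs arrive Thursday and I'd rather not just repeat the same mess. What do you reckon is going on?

My best bet is uneven delivery, with the stage spread adding noise. Four of 12 scorable embryos against one of nine controls doesn't establish an effect yet. Before Thursday, rank your existing embryos by fluorescein in the dorsal tube and crest, blind to outcome, then compare with score and stage.

1. If the affected four are brightest, it's delivery. Keep the electrode gap and position constant, clean the electrodes between embryos, and try 1 mM. Screen after three or four hours and keep only those with strong dorsal label.

2. If they're the youngest, the crest may be delayed and then catching up. Electroporate within a narrow somite range and fix by stage, around HH10 to HH11 for cranial crest.

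3. If bright, young embryos are symmetric, existing protein may outlast emigration, which starts only hours after HH8. Electroporate at HH4 to HH5 ex ovo instead.

4. If controls keep looking short or wonky, suspect damage. Keep the electrodes off the tissue, under Ringer's, and try 15 V.

Aim for ten well-labelled embryos per group and measure migration area as a ratio of green to untreated side. Adding Sox10 or Sox9 staining helps separate fewer cells from shorter migration. If the effect holds, confirm it by rescue. If not, verify knockdown or try CRISPR before dropping the gene.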